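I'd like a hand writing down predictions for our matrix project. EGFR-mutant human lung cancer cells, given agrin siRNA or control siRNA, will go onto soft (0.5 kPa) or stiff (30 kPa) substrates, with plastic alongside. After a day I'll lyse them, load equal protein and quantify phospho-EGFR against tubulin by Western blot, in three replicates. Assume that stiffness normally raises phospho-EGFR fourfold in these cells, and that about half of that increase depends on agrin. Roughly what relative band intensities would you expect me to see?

Within the linear range of a Western blot, the phospho-EGFR band divided by tubulin tracks the amount of phosphorylated receptor per unit of cell protein. If you set control cells on the soft substrate to 1, a fourfold response puts stiff controls at 4. That is an increase of 3 units, of which about 1.5 depend on agrin. An siRNA removes the message, and existing protein then has to turn over, so these predictions assume that agrin is already depleted when you plate the cells.

An siRNA can also stress cells or silence unintended genes, which might move phospho-EGFR independently of agrin. Both groups receive transfection reagent and an RNA duplex, though, so general stress is largely shared. A sequence-specific effect would have to hit an EGFR regulator hard enough to rival a 1.5-unit change. Nothing here points to that, and at an ordinary low siRNA dose it is no reason to alter the prediction.

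On 0.5 kPa, I would therefore expect 1 with control siRNA and about 1 with agrin siRNA, or slightly less if agrin also supports basal signalling. On 30 kPa, expect about 4 with control siRNA and about 2.5 with agrin siRNA. An 80% knockdown would give nearer 2.8, assuming a roughly proportional response.

Plastic is far stiffer than either gel, but stiffness responses often level off in the tens of kilopascals. A rough guess is 4 to 5 for controls and 2.5 to 3 after knockdown, although your assumptions constrain these lanes less tightly. Tubulin should look similar throughout.

Across the three replicates, the pattern to write down is a stiff-substrate band about 30 to 40% weaker after agrin knockdown, with the stiff-to-soft ratio falling from about 4 to roughly 2.5.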